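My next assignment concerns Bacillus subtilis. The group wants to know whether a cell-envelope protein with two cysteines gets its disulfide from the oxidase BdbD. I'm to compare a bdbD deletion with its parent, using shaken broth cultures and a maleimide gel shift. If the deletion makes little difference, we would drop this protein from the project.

The usual comparison of two shaken cultures treats leftover oxidation as evidence that the enzyme hardly matters, and that inference can fail. In E. coli, OmpA and some other DsbA substrates remain substantially oxidized in aerated mutants, where air may oxidize them directly. Their dependence becomes much clearer with limited oxygen. Making my flasks identical would offer no protection against that.

BdbD is a different enzyme in a very different envelope, so for me this is a question to settle at the bench. I'll grow parent and deletion in duplicate, both shaken and in completely full 15 mL screw-cap tubes. Bacillus can struggle without aeration, so I must check that the sealed cells grow and remain intact. Everything goes directly into ice-cold trichloroacetic acid at 10% (w/v) final, followed by identical lysis and alkylation in air.

I'll read each mutant against the parent grown the same way. The protein stays in the project until then, and if the tubes open a bigger gap with the parent still oxidized, they go into the main experiment.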